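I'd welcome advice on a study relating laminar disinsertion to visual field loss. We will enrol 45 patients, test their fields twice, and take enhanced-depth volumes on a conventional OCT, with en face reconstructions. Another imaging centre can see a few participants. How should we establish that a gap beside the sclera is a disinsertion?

Be careful about letting one view vouch for another made from the same signal, since their errors will coincide. An antibody that accidentally recognises a fluorescent reporter seems to validate it for much that reason.

Your B-scans and reconstructions all record one polarization component. Scleral birefringence can darken intact tissue throughout them, putting some eyes wrongly in your disinsertion group.

Ask whether the other centre has polarization-diversity detection, and send eyes with marginal gaps. With balanced reference powers, locate each gap in |E1 + E2|², then see whether it survives, unshadowed, in that slice of the polarization-independent image, |E1|² + |E2|². Report the unverified ones as suspected, with birefringence artifact not excluded, and check whether your association survives reclassifying some as intact.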